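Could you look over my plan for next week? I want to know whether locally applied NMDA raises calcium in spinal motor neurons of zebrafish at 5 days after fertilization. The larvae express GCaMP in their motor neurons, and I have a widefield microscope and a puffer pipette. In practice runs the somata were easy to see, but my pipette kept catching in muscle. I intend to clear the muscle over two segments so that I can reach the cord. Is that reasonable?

Yes, clear the muscle. Keeping it intact matters when you load motor neurons by bathing skinned muscle in an AM dye. Uptake is thought to run through peripheral motor axons, so dissection could cut that route and let dye reach interneurons. Your cells make their own indicator, and their labeling depends on neither the axons nor the bath.

1. Anesthetize the larva in 0.02% tricaine, pin it and peel the skin over the site.
2. Paralyze it with 0.1 mM α-bungarotoxin.
3. Gently aspirate the muscle over two segments without nicking the cord, then wash out the anesthetic.
4. Record a resting baseline and puff NMDA, holding pressure and distance constant between larvae.
5. Repeat with vehicle alone, since a puff can move tissue and mimic a response.

Subtract background from each soma and calculate ΔF/F = (F − F0)/F0, where F0 is the mean of about ten frames before the puff. Exclude swollen or persistently bright cells, which may be injured, and compare drug with vehicle within each larva.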